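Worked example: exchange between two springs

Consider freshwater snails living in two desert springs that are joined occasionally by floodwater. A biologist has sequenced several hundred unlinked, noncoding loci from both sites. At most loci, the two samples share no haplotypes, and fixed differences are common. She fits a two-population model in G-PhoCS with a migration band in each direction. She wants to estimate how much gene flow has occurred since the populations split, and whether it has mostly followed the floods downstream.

How such a fit should be read depends on how thoroughly the populations mix. Beyond approximately one effective migrant per generation, G-PhoCS may return different magnitudes and opposing directions from the same alignments, probably because near-panmixia leaves little record of where lineages originated.

These snails are plainly outside that range. Exchange on that scale would spread neutral haplotypes across both springs and prevent widespread fixed differences. Against such distinct backgrounds, an immigrant lineage tends to stand out.

The biologist therefore proceeds in the ordinary way. She makes the routine convergence check with three independently seeded chains, then converts each mutation-scaled rate M into migrants per generation:

Nm(upper to lower) = M(upper to lower) × θ(lower) / 4.

The term θ(lower) is the mutation-scaled size of the recipient population. Swapping the labels gives the upstream value.

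Given agreement among the chains, she reports both directional estimates with their credible intervals. If the posterior clearly favours downstream movement, she can state that as the model's conclusion, with the same confidence she would give any other well-estimated parameter.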